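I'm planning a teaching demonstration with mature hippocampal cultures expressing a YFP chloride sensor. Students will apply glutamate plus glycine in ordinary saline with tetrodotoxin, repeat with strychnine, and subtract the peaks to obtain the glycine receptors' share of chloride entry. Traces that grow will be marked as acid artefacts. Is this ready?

Your subtraction assumes that the drug changes only one contributor. If it disturbs a coupled process, both changes land in the answer. Vascular researchers meet this with capsaicin, which silences sensory nerves but also suppresses the vessel lining's nitric oxide, exaggerating the nerves' role in dilation.

Your error could run the other way. Glycine receptors restrain glutamate's depolarization, so strychnine can enlarge it and nearly double the chloride response. Students would calculate a negative share or discard good traces.

Blocking one chloride route can increase accumulation, probably because the extra depolarization drives entry through others. Before anyone writes "acid", repeat with gluconate lowering bath chloride to about 8 mM, which should remove genuine influx. Also compare voltage in current clamp under strychnine, the agonists and both together.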